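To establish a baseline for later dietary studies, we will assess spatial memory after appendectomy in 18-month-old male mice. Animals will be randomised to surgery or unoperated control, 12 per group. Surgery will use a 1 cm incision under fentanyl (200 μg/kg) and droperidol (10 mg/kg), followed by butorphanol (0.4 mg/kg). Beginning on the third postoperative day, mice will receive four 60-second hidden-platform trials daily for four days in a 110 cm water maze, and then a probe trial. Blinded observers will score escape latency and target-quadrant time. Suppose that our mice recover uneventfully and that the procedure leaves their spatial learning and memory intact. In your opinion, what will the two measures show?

Escape latency depends on how fast a mouse swims as well as what it knows, so the main thing to consider is whether surgery could slow aged animals enough to mimic a deficit. Turning a 25-second escape into a 35-second one along the same path would require a speed reduction of nearly 30%. That could happen with wound pain, infection or substantial weight loss, but it is unlikely three days after a small incision in mice recovering uneventfully. A slowing of a few percent would add only a second or two, well within ordinary variation. Target-quadrant time is less sensitive still, because a slower mouse can concentrate its search in the right place.

Lingering sedation is the other candidate. Fentanyl, droperidol and butorphanol act over hours, so perioperative doses should have negligible effects by the third day, even allowing for slower clearance at 18 months. It would matter only if you continued butorphanol into the testing period, which your plan does not suggest.

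I would therefore expect the two groups to look alike on both measures. Escape latency should fall over the four training days along overlapping curves, as a rough estimate from 45 to 55 seconds initially to 20 to 35 seconds, depending on strain and platform size. In the probe trial, both groups should spend more than the chance 25% of their time in the target quadrant, perhaps 35 to 45%, with no meaningful difference between them. Their age may make learning modest, but it should do so equally in both groups. Recording swim speed and path length from the same trials will let you document comparable motor performance. For your dietary studies, this baseline would mean that the procedure produces no measurable spatial deficit for a diet to prevent.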